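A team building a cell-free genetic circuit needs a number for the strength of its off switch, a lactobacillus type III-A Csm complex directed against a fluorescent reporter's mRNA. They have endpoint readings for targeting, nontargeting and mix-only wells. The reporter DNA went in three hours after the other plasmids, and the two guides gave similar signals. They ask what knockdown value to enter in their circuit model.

Begin with what each well measures. Mix alone gives background B. A nontargeting well gives N = B + P, where P is the unrepressed reporter signal. A targeting well gives T = B + rP, where r is the fraction of expression remaining. Subtracting and dividing yields r = (T − B)/(N − B), so knockdown is 1 − r.

This division cancels overall yield, but r still depends on how well the complex works while the reporter is being transcribed. It therefore belongs to a particular schedule and target site.

One might expect earlier assembly always to lower r, as it does for Cascade. For Csm, pre-expression can instead push r to about one even when the system is functional. Perhaps Csm cannot keep pace with fresh transcripts in aging extract, but that idea is untested, and the timing evidence is narrow.

It follows that the team should remeasure before entering zero knockdown. They should combine all plasmids at the outset and include several early transcript targets, because a late site can also leave r near one. They can then average 1 − r over three independent experiments and use it for that guide and schedule only.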